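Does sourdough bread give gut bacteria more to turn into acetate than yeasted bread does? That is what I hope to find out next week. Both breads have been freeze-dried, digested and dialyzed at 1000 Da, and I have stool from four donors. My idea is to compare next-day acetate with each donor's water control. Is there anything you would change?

Measure acetate in every culture right after inoculation as well as at the end. Sourdough contains acetate already, and dialysis does not guarantee its removal from either bread. A higher endpoint could therefore reflect the loaf itself, even if acetate declined during incubation. The water control cannot reveal this.

Spin down and freeze the initial supernatants promptly. Work out final minus initial acetate for each vessel, then deduct the corresponding change in that donor's control. Compare the breads using these net changes, and show their separate starting values alongside.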